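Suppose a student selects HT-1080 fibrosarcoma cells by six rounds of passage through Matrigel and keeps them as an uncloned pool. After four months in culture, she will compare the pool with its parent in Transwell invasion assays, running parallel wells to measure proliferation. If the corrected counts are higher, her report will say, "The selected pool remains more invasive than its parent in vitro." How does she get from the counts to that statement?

Begin with what produces a count. The number of cells beneath the membrane depends on how many were seeded, how readily they cross, and how much they multiply during the assay. To a useful approximation, I = N × p × g, where I is the invaded count, N is the number seeded, p is the fraction that invades, and g is the fold growth. The corrected invasion is therefore p = I/(N × g).

An uncloned pool is a mixture, so its p is an average over its subpopulations, weighted by their shares. That becomes a problem when such a pool is injected into animals and its tumors are credited to the cells that selection enriched. A pool can stay invasive for months while retaining many cells that genetically resemble the parent, and those cells can produce nearly all of its tumors. A claim of that kind requires comparing the composition of the inoculum with that of each lesion.

This student's statement concerns the whole pool, in culture, at the time she assays it. The weighted average is exactly the quantity she means to describe, so the ordinary procedure applies.

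1. Seed equal numbers of viable selected and parental cells on equally coated inserts, using the same attractant and incubation time.
2. Grow parallel wells in matching conditions, and divide the final cell number by the starting number to obtain g for each line.
3. Wipe the upper face of each membrane, stain the lower face, and count the cells, scaling sampled fields to the full area.
4. Calculate p for each insert and average the technical replicates.
5. Divide the selected pool's value by the parent's. Repeat on independent days, calculate a confidence interval on the log ratios, and convert it back to the ratio scale.

If that interval lies above one, she should report her sentence as written.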